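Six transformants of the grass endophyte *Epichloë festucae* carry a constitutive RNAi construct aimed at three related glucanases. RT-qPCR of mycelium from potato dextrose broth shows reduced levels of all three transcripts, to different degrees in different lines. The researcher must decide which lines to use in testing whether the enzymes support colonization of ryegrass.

In a simple model, a transcript made at rate s and degraded with rate constant d settles at s/d. A transformant adds RNAi-driven decay k and may change synthesis to s′, perhaps through feedback among paralogs. Its level relative to wild type is therefore

R = (s′/s) × d/(d + k).

Every term can vary with gene and environment, and a constitutive promoter fixes none of them. Thus R can be small in broth yet exceed one in ryegrass. Whether it does so in mutualists is unestablished, so measure R for each gene in the plant before choosing.

Inoculate grass with all six lines, wild type and an empty-vector control, with at least three replicates, and sample early and established colonization. Use primers outside the construct. If product doubles each cycle, starting template is proportional to 2^(−Cq). Subtracting the mean Cq of stable fungal references cancels fungal biomass and gives ΔCq. Subtracting wild-type ΔCq from matching plants gives ΔΔCq, so R = 2^(−ΔΔCq).

Select independent lines with every R low in ryegrass. If none qualifies, redesign the construct or claim only the silenced genes.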